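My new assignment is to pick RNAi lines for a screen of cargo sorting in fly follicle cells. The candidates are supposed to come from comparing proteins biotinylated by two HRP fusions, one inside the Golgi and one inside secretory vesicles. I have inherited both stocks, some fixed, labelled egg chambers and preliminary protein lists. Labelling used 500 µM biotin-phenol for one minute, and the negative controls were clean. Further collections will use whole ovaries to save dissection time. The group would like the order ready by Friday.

The combination of 500 µM and a full minute in tissue is what catches my eye. That can put the strongest biotin on basement membrane micrometres from a bait. Being inside the secretory pathway is no guarantee, since even a few tens of micromolar can label mainly plasma membrane. Leaving out HRP or substrate removes distant and local labelling alike, so those controls cannot tell me whether these lists describe neighbours.

First I'll stain the stored chambers for bait and biotin, image their full depth, and measure how far apart the peaks lie. I want a bait well away from the matrix in that check, so I'll also label an apical HRP stock. Dim organelles won't persuade me to add substrate, because surplus radicals probably saturate local targets and move on.

If the matrix is bright, I'll give fixed, labelled chambers 0.05% collagenase for 30 minutes. A matrix signal should disappear, and I can turn up the laser to look for weak local label.

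Next comes the real repair, which is making fewer radicals. I'll run 500, 50, 40, 20, 10 and 5 µM for each bait, always with 30 minutes of loading and one minute of 1 mM peroxide. Around 5 µM is a sensible first guess for these compartments. My fallback is a 15-second reaction.

Per cell, I'll work out R = (organelle intensity − background) / (matrix intensity − background). I need high R, repeatable signal and biotin peaking on the bait, since R alone could overlook plasma membrane labelling.

Whole ovaries need a separate series. They may require more substrate, so I'll include 80 µM.

These numbers have only modest imaging support, without proteomic confirmation, so my own images must justify the final conditions. If the old samples fail, the RNAi order waits for new lists from properly localised labelling.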